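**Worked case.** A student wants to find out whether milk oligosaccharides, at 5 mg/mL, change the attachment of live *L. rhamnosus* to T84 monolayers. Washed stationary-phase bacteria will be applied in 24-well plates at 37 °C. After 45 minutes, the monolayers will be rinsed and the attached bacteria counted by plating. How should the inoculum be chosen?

Pairing a live organism with its food invites the question of whether the starting dose will govern the comparison. Given long enough, densely seeded cultures reach similar numbers regardless of feeding. This probably contributes to the behaviour of overnight barrier assays, where the same pair protects best near 10⁵ cfu/mL, fails above 10⁷, and must be titrated under toxin.

That convergence takes several generations. Forty-five minutes allows stationary-phase lactobacilli little or no division, so the dose applied is essentially the dose the cells encounter. The endpoint is also a direct count of attachment.

The conventional choice is therefore appropriate. Use about 10⁷ cfu/mL, which leaves plenty of colonies even when only a small fraction binds. Apply the same suspension with and without oligosaccharides, rinse identically, and express the recovered counts as a percentage of the input.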